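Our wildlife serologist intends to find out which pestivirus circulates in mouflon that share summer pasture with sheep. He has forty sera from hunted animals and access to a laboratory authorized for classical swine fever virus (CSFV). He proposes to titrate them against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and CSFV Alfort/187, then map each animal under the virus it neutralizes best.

Add a genotype 2 CSFV strain such as Diepholz to the first run for all the sera, with the Italian ovine pestivirus too if it can be sourced. Sheep infected with that CSFV relative neutralize genotype 2 powerfully, whereas their titers against genotype 1, including Alfort/187, generally fall short of those against BDV. The proposed panel would tend to map such animals as BDV cases. Determine endpoints for each genotype separately, and suspect a CSFV-related infection where genotype 2 or the ovine virus greatly exceeds BDV and BVDV.

Is this certain to work in mouflon? No. The pattern can be relied on in pregnant domestic ewes about six weeks after experimental infection with one isolate, using subgenotype 2.3 strains. Wild animals infected at unknown dates fall outside those conditions. Even in ewes, the broader panel reveals the relationship without dependably separating the ovine virus from CSFV. He should run the broader panel, map those reactors as suspected CSFV-related infections and ask the veterinary authority to exclude swine fever.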